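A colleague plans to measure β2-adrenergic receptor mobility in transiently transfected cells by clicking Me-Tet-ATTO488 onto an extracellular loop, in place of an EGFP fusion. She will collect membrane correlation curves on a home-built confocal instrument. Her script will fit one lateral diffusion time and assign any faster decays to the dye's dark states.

Assigning every fast decay to the dye is customary, but it would count intracellular diffusion as blinking. The millisecond component seen with EGFP fusions stays large with this label, despite its extracellular attachment site.

She should change the script to (slow 2D diffusion + fast 3D diffusion) × microsecond photophysics. On several cells, she should verify that going from a 50 to a 100 µm pinhole at equal power prolongs the fast decay, and that focusing deeper into the cell increases its weight. With both verified, she should call it fast intracellular diffusion and take receptor mobility from the slow term.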